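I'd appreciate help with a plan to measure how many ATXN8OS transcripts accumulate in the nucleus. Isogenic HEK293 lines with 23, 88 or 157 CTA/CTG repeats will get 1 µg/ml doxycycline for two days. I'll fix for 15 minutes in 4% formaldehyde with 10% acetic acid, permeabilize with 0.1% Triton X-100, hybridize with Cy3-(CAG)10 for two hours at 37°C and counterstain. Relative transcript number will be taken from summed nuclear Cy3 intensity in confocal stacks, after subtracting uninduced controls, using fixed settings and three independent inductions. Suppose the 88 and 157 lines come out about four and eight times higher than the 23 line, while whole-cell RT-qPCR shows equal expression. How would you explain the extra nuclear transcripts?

Before looking for a retention mechanism, consider how much Cy3 each transcript can carry. Your probe binds the repeat itself, so longer repeats offer more binding sites. One (CAG)10 molecule covers ten triplets, which leaves room for at most about 2, 8 and 15 probes on your three transcripts. With identical numbers of nuclear RNAs, you would therefore expect intensities of roughly 1 : 4 : 7.5, almost exactly the pattern you describe.

Those figures are approximate, because the CTA portion pairs poorly with the probe and folded CUG repeats may be only partly accessible. Even so, the labelling difference is as large as the whole effect and runs in the same direction. Fixed confocal settings and subtraction of uninduced controls do not correct for it. Counting foci would not solve it either, since a transcript carrying one or two dyes may fall below detection while an expanded one is visible.

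Equal whole-cell RT-qPCR values fit this explanation, although they do not tell you where the RNA is. Expanded CUG RNAs can be retained in nuclei, so some real accumulation remains possible, but dividing by repeat length is too crude to measure it.

To get transcript numbers, use a single-molecule FISH probe set against non-repeat sequence shared by all three constructs. Use single-spot intensity to estimate the molecules in any clusters, and compare nuclear with cytoplasmic counts. You can keep the repeat probe in a second colour to identify foci. Alternatively, run RT-qPCR on nuclear and cytoplasmic fractions with an amplicon outside the repeat and markers of fraction purity.

As it stands, there may be no extra nuclear transcripts to explain. The fourfold and eightfold increases are about what you would get from the same number of RNAs, each binding more probe.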